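An enzymologist naturally assumes that excess trapping ligand captures an enzyme as fast as it closes. In a mutant with poor proton transfer, however, a chemical step after the trap binds can become the bottleneck. The curves still fit, and closure is wrongly judged slow.

A fly researcher similarly trusts gut colour to record a meal. But papaverine makes blue indigo carmine harder to see, for unknown reasons, so eaten food seems shunned. In each case, the experimental change interferes with how the event is revealed.

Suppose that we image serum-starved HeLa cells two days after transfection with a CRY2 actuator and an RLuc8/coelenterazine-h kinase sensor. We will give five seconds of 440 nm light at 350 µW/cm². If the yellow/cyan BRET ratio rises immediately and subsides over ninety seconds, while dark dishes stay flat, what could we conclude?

Like the mutation and the drug, illumination can reach the revealing step, here luminescence. This exposure reversibly dims RLuc8/coelenterazine-h and elevates the ratio for up to about two minutes. The trace therefore would not establish transient kinase activation, and dark dishes cannot settle the matter. Keep the reporter, but change the stimulus:

1. Give one 100 ms pulse at 490 nm, excluding light near 440 nm. This activates CRY2 without the artifact.
2. Starting around 55 µW/cm², find the lowest dose that reliably recruits red-tagged CRY2.
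3. Pulse sensor-only cells identically, with substrate.
4. Attribute a response to CRY2 only if their ratio stays flat.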